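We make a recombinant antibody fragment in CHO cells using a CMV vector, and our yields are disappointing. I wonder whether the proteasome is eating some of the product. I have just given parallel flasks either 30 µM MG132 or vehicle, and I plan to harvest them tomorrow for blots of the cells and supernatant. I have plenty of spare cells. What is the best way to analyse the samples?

Save cells from every flask for RNA. Despite the constitutive promoter, prolonged high-dose MG132 can deplete the transcript and cut your product severalfold in cells and supernatant alike. This is not established for every line, so check yours by RT-qPCR, using DNase, controls without reverse transcriptase and stable references. Compare the mRNA fold change, 2^(−ΔΔCt), with the protein's. If both drop, you have neither shown nor excluded proteasomal degradation. Pilot 1–10 µM for 2–8 hours, choose the mildest condition that accumulates polyubiquitin while preserving viability and mRNA, and run a short chase.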